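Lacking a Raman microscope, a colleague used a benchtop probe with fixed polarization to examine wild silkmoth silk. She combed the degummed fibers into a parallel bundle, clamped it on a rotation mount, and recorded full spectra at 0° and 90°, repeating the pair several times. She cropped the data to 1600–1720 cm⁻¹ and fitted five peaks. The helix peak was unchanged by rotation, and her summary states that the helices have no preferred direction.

**Review.** The conclusion depends on data that were cropped away. Turning the bundle makes the same comparison as turning the polarization, and it carries the same ambiguity. On going from 0° to 90°, aligned α-helices lose amide I intensity while aligned 3₁-helices gain it. Because they overlap near 1658 cm⁻¹, their sum may barely change.

She should restore 1150–1750 cm⁻¹ and fit both angles simultaneously, letting only the heights differ and avoiding separate normalization. She then needs P = (I₀ − I₉₀)/(I₀ + I₉₀) at 1266, 1241 and 1416 cm⁻¹, with uncertainties from her repeats. Rotation can change how much silk is in focus, so she should verify that the coil peak at 1640 cm⁻¹ gives about zero.

Her summary is supported only if all the helical bands are insensitive to angle within small errors. A definite response at 1266 and 1416 cm⁻¹ would instead point to oriented helices, probably a mixture. The 1241 cm⁻¹ band is only supporting evidence because it includes β-sheet. Such mixtures are sparsely documented, and solid-state ¹³C NMR would help check for one.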